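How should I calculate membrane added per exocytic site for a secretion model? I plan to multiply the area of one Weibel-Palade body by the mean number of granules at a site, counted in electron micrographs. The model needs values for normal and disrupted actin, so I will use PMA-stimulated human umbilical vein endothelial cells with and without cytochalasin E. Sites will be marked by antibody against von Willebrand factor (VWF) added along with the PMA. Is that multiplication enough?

**Best answer:** Fix the granule count first, because your labelling will inflate it. In this system, cytochalasin E plus anti-VWF antibody leaves roughly half of fused granules touching another, compared with a tenth normally. Antibody alone has a minor effect, and the drug alone produces no increase. Your model would assign extra membrane to actin disruption when the extra contacts also need your label.

Run both conditions with no antibody in the stimulation medium and at equal pH. Fix, apply anti-VWF antibody and 10 nm gold to mark external VWF, and follow each site through serial sections. Then calculate

area per site = a × (1 + q × n),

where a is mean granule area, n is the mean number of additional granules touching the opened one, and q is the fraction of those that have really fused. Contact counts cannot supply q, so run the model at both 0 and 1 until you have evidence of merging from live imaging. Emptied granules may also go uncounted.

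For both actin conditions, take n from the cells that first met antibody after fixation.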